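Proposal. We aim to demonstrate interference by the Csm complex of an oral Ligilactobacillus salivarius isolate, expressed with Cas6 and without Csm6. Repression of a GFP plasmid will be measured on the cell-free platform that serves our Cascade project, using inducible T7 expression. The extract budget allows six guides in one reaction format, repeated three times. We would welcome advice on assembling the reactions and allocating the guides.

Review. With only one format, you will have no way to distinguish a failure of the system from a failure of that format. This matters most when a platform is shared, because choices that raise sensitivity for its original subject can lower it for a newcomer.

The choice at issue here is whether to express the effector before supplying reporter. Cascade gains from that, whereas L. salivarius Csm can lose its repression completely. Why they differ remains open. Copying that step could use up your extract on three consistent false negatives.

Specify simultaneous addition. Each 12 µL reaction should receive 1 nM Csm-Cas6-array plasmid, 0.5 nM reporter, 0.2 nM polymerase plasmid and 0.5 mM IPTG at time zero. Split it into two 5 µL wells and read without delay for 16 hours at 29°C. Reserve two guides for nontargeting and template-strand controls. Although the positional rule is tentative, a functional complex may leave a late target unrepressed, so place the other four early in the transcript, at sites whose flanks cannot pair with the crRNA tag.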